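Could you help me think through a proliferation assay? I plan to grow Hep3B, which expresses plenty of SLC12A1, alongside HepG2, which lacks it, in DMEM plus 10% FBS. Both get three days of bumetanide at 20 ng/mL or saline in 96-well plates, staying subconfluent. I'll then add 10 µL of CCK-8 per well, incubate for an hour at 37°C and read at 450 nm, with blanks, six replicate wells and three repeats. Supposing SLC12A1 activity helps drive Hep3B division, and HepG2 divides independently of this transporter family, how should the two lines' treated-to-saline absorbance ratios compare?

The obvious expectation is a treated-to-saline ratio below 1 for Hep3B and close to 1 for HepG2. Bumetanide inhibits NKCC2, the SLC12A1 product, and in subconfluent wells the blank-corrected CCK-8 signal roughly follows viable cell number, so slower division over three days means less absorbance.

That reading would be undone if the drug were simply killing cells, since CCK-8 cannot separate death from slower growth. However, 20 ng/mL is only about 55 nM, and cultured cells routinely tolerate 10 µM bumetanide, nearly 200 times more. General toxicity is therefore very unlikely, and you would also expect it to lower the HepG2 signal. At this low concentration, with some drug bound to serum albumin, the transporter will be only partly inhibited, so any reduction may well be small.

The expected direction holds: HepG2 should stay at about 1, while Hep3B should have the lower ratio, probably by a modest margin, reflecting slower proliferation.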